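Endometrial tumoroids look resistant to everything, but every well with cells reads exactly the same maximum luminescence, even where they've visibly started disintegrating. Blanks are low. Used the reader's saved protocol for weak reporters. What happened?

Your detector almost certainly saturated. A protocol for weak reporters uses high gain or a long integration, and assuming this is an ATP assay such as CellTiter-Glo 3D, the signal is far brighter than it was designed for. Even a mostly dead well can hit the ceiling, while blanks stay low. Real resistance would still give scatter between wells, so these readings tell you nothing about drug response, and the clipped values can't be corrected afterwards.

If the plate is only a few hours old, reread it now. Start with the reader's standard luminescence protocol and an integration of 0.25 to 0.5 seconds. Use automatic gain, or set it so the brightest vehicle well reaches about 70 to 80% of the maximum, and enable attenuation if needed. If the wells separate, you have your answer. The glow decays over hours, so normalise to vehicle wells from the same read, and treat an overnight reread as a rough guide only.

If it still saturates at the lowest settings, transfer an equal small volume of each lysate to a fresh white plate and dilute about tenfold in a 1:1 mix of medium and reagent. A black plate also cuts the signal substantially. If the original plate has gone, you'll need to repeat the experiment, although any brightfield images will help you choose the dose range.

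For the next run, test the settings on a spare vehicle well and a twofold dilution series of its lysate, checking that the signal halves at each step. Include a full kill control and blanks with medium and matrix. Bring everything to room temperature, shake for five minutes after adding reagent, and wait another 25 before reading so the tumoroids lyse fully. Save the settings under a new name, and keep them fixed across plates you want to compare.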